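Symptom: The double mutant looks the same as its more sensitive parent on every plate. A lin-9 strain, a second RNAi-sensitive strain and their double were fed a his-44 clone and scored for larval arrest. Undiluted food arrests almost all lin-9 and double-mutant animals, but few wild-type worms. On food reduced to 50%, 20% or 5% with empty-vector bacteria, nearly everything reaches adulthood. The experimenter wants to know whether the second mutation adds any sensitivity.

Likely cause: The informative doses lie between the first two plates. Arrest probably requires knockdown beyond a threshold, and a clone that works poorly in wild type may only just get a sensitive mutant there. Swapping as little as a third of the culture for vector can take arrest from almost complete to rare. A series that starts by halving the dose can miss the region where the genotypes differ.

Remedy:

1. Adjust the RNAi and vector cultures to equal density. For 1 mL of each mixture, use 1,000, 850, 750, 670 or 500 µL of RNAi culture and make up the rest with vector. This close spacing is the change that matters most.

2. Test these on lin-9, the more sensitive parent. Add the double if there are enough plates.

3. Keep the strongest mixture that arrests roughly 5–20% of that parent. Do not hold out for 50% arrest, since a baseline near the floor shows an increase well.

4. If arrest collapses between neighboring mixtures, try the double on the weaker one or prepare an intermediate. Mixtures below 50% are useful only if arrest is still high at half strength.

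5. Score the double and both parents on the same plate batch, because slight dose differences have large effects. Give each genotype a vector-only control, and avoid high temperatures, which arrest many synMuv B mutants without RNAi. If all strains are near either extreme, change the dose and repeat.

6. Verify an increase with a second, inherently weak clone, such as myo-2. Arrest exceeding that of both parents argues for separate pathways only when both alleles are null, so a partial-loss lin-9 allele cannot settle that question.

Limits: These ranges rest on little evidence and may move with clone, strain or induction conditions. Locate the drop on your own plates before scaling up. Clones that fully affect wild type still warrant a wide series.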